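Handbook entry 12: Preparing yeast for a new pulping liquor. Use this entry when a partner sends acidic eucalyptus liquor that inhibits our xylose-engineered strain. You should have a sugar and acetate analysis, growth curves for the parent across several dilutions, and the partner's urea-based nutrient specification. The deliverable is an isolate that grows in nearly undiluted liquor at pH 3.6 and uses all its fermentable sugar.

1. **Give four of six lines 10 g/L yeast extract.** This is the most important choice. Cells take hexoses first, acetate next and xylose last. Using the partner's recipe throughout can halt growth early, yielding hardy strains that leave xylose. Some richly fed lines keep consuming it once returned to cheap nutrients.

2. **Keep two lines on minerals for comparison.** Use 5 g/L urea, 6 g/L KH₂PO₄, 6.6 g/L K₂SO₄, 0.5 g/L MgSO₄·7H₂O, vitamins and trace elements. Any vitamin-free version needs its own test.

3. **Begin at 10-20% liquor, where the parent grows easily.** Dilute liquor supplies little xylose, so add 20 g/L below 30% liquor and 10 g/L from there to 50%. Include 50 mM potassium hydrogen phthalate, because pH climbs as acetate disappears.

4. **Inoculate each passage at OD600 0.1 or less.** Heavier inocula ride out the inhibitors without adapting. Be especially strict early on.

5. **Confirm xylose depletion and transfer as growth flattens.** A plateau alone may be a stall. If a mineral line repeatedly stops low with xylose remaining, branch it into yeast extract.

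6. **Step toward 90% liquor.** Move up whenever lag and final density cease improving, to renew the pressure.

7. **Screen isolates from every line in concentrated liquor with the partner's nutrients.** Some extract-evolved isolates will grow badly there. Judge residual xylose and final biomass before lag, since a quick starter may never finish. Growth on xylose in clean medium does not establish its use in liquor.

8. **Retest tolerance after adding a production pathway.** The addition can lengthen lag.

This procedure rests on narrow evidence. The four-to-two split is untested, and nitrogen shortage is not the proven cause of stalling, since inoculum density and oxygen may contribute. Watch your mineral lines: if they already finish the xylose, enrichment may be unnecessary.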